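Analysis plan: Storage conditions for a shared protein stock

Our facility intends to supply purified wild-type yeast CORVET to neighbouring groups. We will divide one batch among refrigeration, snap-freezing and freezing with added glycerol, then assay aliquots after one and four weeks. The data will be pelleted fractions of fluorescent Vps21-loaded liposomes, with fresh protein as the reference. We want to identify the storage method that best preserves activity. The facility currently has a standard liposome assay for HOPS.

Membranes. We will not carry over the HOPS lipids. CORVET tethers efficiently only with high PI3P in a suitable background, so a low-PI3P mix could make well-preserved aliquots appear spoiled. Every test will use, in mol%, PI3P 10, dilinoleoyl PC 37.6, dilinoleoyl PE 18, soy PI 18, ergosterol 8, dilinoleoyl PS 4.4, dilinoleoyl PA 2, dipalmitoyl CDP-diacylglycerol 1 and fluorescent PE 1. Cheaper palmitoyl-oleoyl or PC/PE-only backgrounds are excluded because they fail even with high PI3P.

Reactions. Replicates will contain 100 nM CORVET and 0.17 mM lipid as 100 nm liposomes, with one prenylated Vps21-GTP per 1,000 lipids. Incubation will last 10 minutes at 27 °C.

Outcome. We will subtract the higher of the buffer-only and Vps21-free controls, then express each result relative to fresh protein.

Decision. If fresh protein does not clearly exceed both controls, we will examine lipid quality, Rab loading and complex integrity before storing anything. Once it does, we will proceed and adopt the storage method that retains the most tethering on these membranes.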